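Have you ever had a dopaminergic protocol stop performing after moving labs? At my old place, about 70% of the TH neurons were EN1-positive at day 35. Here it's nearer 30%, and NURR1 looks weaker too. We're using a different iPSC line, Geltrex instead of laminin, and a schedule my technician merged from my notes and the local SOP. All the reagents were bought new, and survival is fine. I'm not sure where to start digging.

This is common after a move, and I'd suspect the merged schedule first, then the new line's CHIR requirement. Low EN1 suggests patterning is too rostral or incomplete.

1. Compare the bench schedule with your original, especially CHIR dose and timing, FGF8, hedgehog agonist duration, basal medium and what counts as day 0. Stopping purmorphamine after about a week can leave EN1 low despite widespread FOXA2, LMX1A and OTX2.
2. Run both schedules side by side, adding the original with 25% and 50% more CHIR, and your old line if available. If hedgehog stimulation stops early, also test continuing purmorphamine through day 16, changing nothing else, since not every protocol needs it.
3. Include a laminin well, although the coating is the least likely cause.

Read out at day 16, choosing the highest EN1/LMX1A double-positive fraction with FOXA2 and OTX2 preserved. BARHL1 and PITX2 indicate too rostral a fate, while HOXA2 means you've overshot. If EN1 stays low, try 100 ng/mL FGF8b on days 9 to 16.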